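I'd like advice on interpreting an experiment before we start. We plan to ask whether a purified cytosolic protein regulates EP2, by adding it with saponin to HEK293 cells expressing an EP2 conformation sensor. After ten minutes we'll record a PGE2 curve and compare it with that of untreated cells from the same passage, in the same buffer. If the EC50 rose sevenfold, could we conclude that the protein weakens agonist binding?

Not from that comparison, because your delivery method also changes the physical state of the sample. Whenever a system is opened to let something in, the opening itself may alter the property being measured, and the cargo gets the credit.

Here only the treated cells are permeabilized. That alone can lower prostanoid receptor affinity, raising a sensor's EC50 five- to tenfold, with something like 10- to 30-fold in membrane fragments. An inert protein could therefore give your whole result. Neither matched buffer nor an unamplified readout protects you. The effect is unexplained and isn't seen consistently across laboratories, so you need to test for it yourself.

Run three groups together: intact cells, saponin with the protein's storage buffer, and saponin with protein. Give each eight half-log PGE2 concentrations from 0.3 to 1,000 times the intact EC50, and inspect raw amplitudes and plateaus before normalizing. The first two groups will tell you what permeabilization does. Attribute to your protein only the difference between the last two.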